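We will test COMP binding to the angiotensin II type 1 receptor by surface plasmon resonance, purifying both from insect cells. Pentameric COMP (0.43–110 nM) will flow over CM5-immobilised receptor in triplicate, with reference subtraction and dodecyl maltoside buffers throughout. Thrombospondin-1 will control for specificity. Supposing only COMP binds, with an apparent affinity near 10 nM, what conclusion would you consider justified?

Your receptor takes the roughest handling. Dodecyl maltoside removes supporting lipids, and standard CM5 coupling exposes it to acid and modifies lysines, so some will probably lose activity. That mainly lowers binding capacity. To mislead you, damaged receptor would have to create a tight site that binds COMP yet ignores its relative thrombospondin-1, which is possible but less likely. Binding of a conformation-sensitive AT1 ligand would add reassurance.

The detergent also meets COMP, whose pentameric coiled coil can accommodate hydrophobic chains. However, free detergent is present throughout and should compete strongly with any attraction to the receptor's micelle. Reference subtraction largely handles sticking to the charged dextran and refractive differences between buffers.

The surface also holds receptors close together, allowing one pentamer to engage several or rebind before escaping. This could make binding substantially tighter than at a single site, but it affects the meaning of the number without undermining the interaction.

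You would be justified in concluding that purified COMP binds directly to purified AT1 in vitro, selectively relative to thrombospondin-1, with an apparent affinity near 10 nM under these conditions. Keep the word "apparent", since the value can include avidity. Binding on cells and effects on signalling would need their own experiments.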